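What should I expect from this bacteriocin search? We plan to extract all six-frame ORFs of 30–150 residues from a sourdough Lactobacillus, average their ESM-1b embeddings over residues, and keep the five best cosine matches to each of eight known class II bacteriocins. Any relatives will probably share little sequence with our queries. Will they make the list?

**Best answer:** Your score compares only the directions of vectors, and a rare target has to beat thousands of competitors on it. Ignoring length may let unrelated entries that point the same way overtake it, although that explanation is untested.

Here the competitors are mostly spurious ORFs, so you could get eight lists without a bacteriocin and wrongly dismiss the strain. This can happen with microcins, for every query at once. For your family it is only a suspicion, and labs' results are mixed.

Leave the vectors unnormalized and rank by Manhattan or Euclidean distance as well. Then take a whole genome containing a known bacteriocin and query it with the other family members, excluding self-matches. Use a metric that puts the known peptide in the top five. Until cosine passes that test, an empty cosine list says little about absence.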